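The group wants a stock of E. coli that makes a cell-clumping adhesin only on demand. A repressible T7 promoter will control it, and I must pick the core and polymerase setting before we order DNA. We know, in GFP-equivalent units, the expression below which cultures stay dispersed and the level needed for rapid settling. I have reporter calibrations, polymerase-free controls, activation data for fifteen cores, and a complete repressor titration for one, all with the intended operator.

Whether the stock stays dispersed depends on the off state, so I need that right first. A standard model would recommend the strongest core with plenty of repressor. But repressed T7 promoters retain a leak proportional to drive x = T/K_A, polymerase level over the core's activation constant. Extra repressor will not remove it, and that design could clump before induction.

I will fit G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, where R is repressor level. Unrepressed data give background β, maximum α, a freely fitted m and each K_A. The repressor transition gives K_R and n. Once I confirm that repressor keeps rising across the plateau, δ = (floor − β)/x.

If L is the highest tolerable off expression, drive must stay below (L − β)/δ even with unlimited repressor. The settling requirement sets a minimum drive. I will choose within that window, checking the full equation at our attainable R. If no window exists, we need another operator arrangement, with K_R, n and δ refitted. Before ordering, I will measure the chosen design's floor with GFP, since transfer across polymerase levels is less well established.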